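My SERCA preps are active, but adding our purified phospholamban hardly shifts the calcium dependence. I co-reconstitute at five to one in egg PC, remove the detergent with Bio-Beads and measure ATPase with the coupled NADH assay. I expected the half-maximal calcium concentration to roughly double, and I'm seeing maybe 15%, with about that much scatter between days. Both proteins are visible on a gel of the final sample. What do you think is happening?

My best bet is that too little phospholamban is reaching SERCA in the right orientation. A gel also counts aggregates and protein in separate vesicles, and with random insertion and pentamer formation, five to one may leave little inhibitory monomer. Float the sample on a sucrose gradient and quantify both proteins in the vesicle band. If phospholamban is depleted, dry it with the lipid from trifluoroethanol/chloroform, solubilise fully in C12E8, then add SERCA. Try ten to one at roughly 100 to 150 lipids per SERCA, since excess lipid dilutes the inhibitor.

Next is leftover detergent, which weakens the interaction while sparing activity. Add Bio-Beads gradually over about four hours, to at least 25 mg per mg of detergent, and finish with a fresh batch. Poor stimulation by A23187 suggests leaky vesicles.

Your 15% is within the scatter, so run matched SERCA-only vesicles on the same plate, with ionophore and one batch of calcium buffers. A 0.05 pH drift shifts EGTA-buffered calcium by about 25%, although a paired comparison should still reveal a doubling.

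If incorporation is good, suspect the phospholamban itself. Check its intact mass and remove any bulky tag. The monomeric, superinhibitory I40A mutant is a useful fallback control: a strong shift points to your wild-type prep or its dose, while none points to reconstitution.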